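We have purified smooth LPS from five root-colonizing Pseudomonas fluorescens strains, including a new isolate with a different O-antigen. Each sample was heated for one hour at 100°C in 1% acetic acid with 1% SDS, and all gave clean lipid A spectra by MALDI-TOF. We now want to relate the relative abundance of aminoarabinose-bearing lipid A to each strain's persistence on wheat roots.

The usual approach correlates peak ratios directly with persistence, which assumes that every strain released its lipid A completely.

Suppose a fraction p carries aminoarabinose, and modified and unmodified molecules are released with efficiencies a and b. Intact LPS is nearly invisible, so, ignoring ionization differences:

observed fraction = pa / [pa + (1 − p)b].

This equals p only when a = b, which nearly complete cleavage approximately ensures. Cleavage must therefore be measured separately. Resistance is sparsely documented, but it can demand roughly fourfold acid, SDS and time.

For each strain, silver-stain an SDS-PAGE gel carrying equal treated and untreated loads, plus tenfold-diluted untreated LPS. Include a strain known to cleave. A residual ladder weaker than the dilution implies about 90% release or better. Otherwise, raise both reagents to 2%, then 4%, sampling hourly for four hours, and adopt the mildest successful treatment.

Confirm escalated samples using independent LPS in 1 M acetic acid (100°C, 1.5 to 4 hours). Because acid can remove aminoarabinose (131 Da), also compare an easily cleaved strain under standard and escalated conditions. Then calculate the correlation.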